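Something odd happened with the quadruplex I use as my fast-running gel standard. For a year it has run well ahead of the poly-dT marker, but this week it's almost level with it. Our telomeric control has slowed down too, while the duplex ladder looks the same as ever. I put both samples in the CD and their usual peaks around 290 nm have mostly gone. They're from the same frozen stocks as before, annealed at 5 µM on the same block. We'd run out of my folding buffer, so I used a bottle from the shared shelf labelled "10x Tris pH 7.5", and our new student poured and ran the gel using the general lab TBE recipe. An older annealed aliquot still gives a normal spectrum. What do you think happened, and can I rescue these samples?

Your samples almost certainly lack potassium, and they should be fully recoverable. The shared bottle was probably Tris alone, whereas your folding buffer presumably supplied the potassium that holds the quartets together. Unfolded strands lose the 290 nm peak and run near poly-dT, while duplexes hardly notice. Plain TBE may have compounded this, but cannot explain the CD, and the normal older aliquot clears the instrument.

Add KCl to your usual concentration, or about 100 mM (one volume of 1 M to nine of sample). Heat at 95°C for five minutes, cool as usual and repeat the CD. For a quick test, add KCl straight to the cuvette of telomeric control, whose peak should return within minutes.

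Then pour a fresh gel with your usual KCl supplement, typically 10 to 20 mM, in both gel and running buffer. Run it cool, since salt increases heating, and load the older aliquot alongside. Matching bands confirm the rescue.

If the spectra don't recover, the bottle may contain something else or be at the wrong pH, so anneal fresh DNA in newly made folding buffer. It's also worth giving your student a written quadruplex gel recipe, as the general one is unlikely to mention potassium.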